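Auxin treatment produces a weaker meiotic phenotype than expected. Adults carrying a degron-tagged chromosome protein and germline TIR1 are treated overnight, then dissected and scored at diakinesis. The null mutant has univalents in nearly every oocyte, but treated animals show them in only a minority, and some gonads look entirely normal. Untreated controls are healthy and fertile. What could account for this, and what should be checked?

My best bet is that overnight is too short. Nuclei take roughly a day and a half to two days to travel from meiotic entry to diakinesis, slowing as they pass through pachytene, so the oocytes you scored were probably already in late pachytene or beyond when auxin arrived. That may be past the protein's point of action. I would check the following, in order.

1. Test timing by treating from L4 for 24, 36 and 48 hours. A rising univalent frequency means you just need longer exposure.

2. Look for incomplete depletion by staining gonads for the tag alongside untreated controls. If signal remains, try 4 mM auxin in place of the usual 1 mM. Use fresh plates, with auxin added to cooled agar, stored in the dark and seeded with a thin lawn.

3. Suspect weak or silenced TIR1 if whole gonads retain the protein while their neighbors lose it. Confirm that both TIR1 and the degron allele are homozygous, check TIR1 fluorescence if it is tagged, and thaw an earlier stock or change germline driver if needed.

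The stain is the quickest way to separate these, because loss of protein throughout gonads with normal bivalents points to timing. If 48 hours still gives a weak phenotype, put the degron allele over the null to lower the starting protein level.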